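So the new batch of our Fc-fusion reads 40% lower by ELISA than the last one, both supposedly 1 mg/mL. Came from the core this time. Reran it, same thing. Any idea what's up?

My best bet is that the two batches aren't really both 1 mg/mL, because the core measured concentration differently. A NanoDrop on its default setting assumes that an A280 of 1 is 1 mg/mL. If your protein's true coefficient is around 1.6, that alone accounts for the gap. BCA or Bradford against BSA can also disagree substantially with A280, and the old batch could be the wrong one.

Ask the core how they got their number. Meanwhile, spin both batches for 10 minutes at about 15,000 g, read A280 against their own buffers using the coefficient calculated from the sequence, and run 2 µg of each on a Coomassie gel, reduced and nonreduced.

- If A280 shows the same 40% gap, it's concentration. Reassign both values and repeat the ELISA. A visible pellet suggests protein was lost to precipitation, so check the buffer and freezing history.
- If A280 matches but there are extra bands, suspect impurities or clipping. Free Fc runs at roughly 25 to 35 kDa reduced, and bovine IgG can copurify from medium containing serum. SEC can often remove free Fc, while bovine IgG is best avoided with serum-free medium.
- If A280 and the gel both match, run analytical SEC for aggregates, which often follow acid elution from Protein A. Collect the main peak, and ask for immediate neutralization next time.
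- If all of those match, confirm that the core used the same construct and host, since sequence or glycosylation differences can alter antibody binding, even when dilution curves stay parallel. If either changed, read each version against its own standard, quantified by A280.

On the next ELISA, titrate both batches side by side in the same diluent containing carrier protein. If you can, add an assay using anti-Fc for both capture and detection: agreement there puts the difference in the fusion partner.

If it remains unexplained, compare them in a binding or functional assay and dose by relative potency. Save a few aliquots of the old batch now as your reference.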